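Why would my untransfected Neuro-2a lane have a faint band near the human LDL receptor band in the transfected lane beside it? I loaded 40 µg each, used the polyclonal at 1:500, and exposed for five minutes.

The faint band is most likely the cells' own mouse LDL receptor. Neuro-2a is a mouse line, and the two proteins are similar enough that many polyclonals recognize both. Check the datasheet for mouse reactivity. The mature receptor runs at roughly 130 to 160 kDa, and glycosylation differences can shift it slightly.

Spillover from the transfected lane is next, especially if the band is stronger on that side. A nonspecific band is also possible, since 40 µg, 1:500 and five minutes will bring up weak binding.

Rerun with an empty lane or ladder between the samples, and spillover should disappear. On the same gel, include untransfected cells grown overnight in lipoprotein-deficient serum, which raises endogenous LDL receptor. A band that strengthens is very likely the mouse receptor, while an unchanged one suggests nonspecific binding. An siRNA against mouse Ldlr can settle it if needed.

If you only need to confirm transfection, a much stronger band in the transfected lane already does that. For a cleaner figure, try 15 to 20 µg, antibody at 1:1,000 to 1:2,000, and exposures of 10 to 60 seconds.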